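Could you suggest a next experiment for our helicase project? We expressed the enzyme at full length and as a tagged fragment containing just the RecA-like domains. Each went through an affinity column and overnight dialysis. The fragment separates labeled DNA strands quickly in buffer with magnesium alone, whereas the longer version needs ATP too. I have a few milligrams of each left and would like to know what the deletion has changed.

It may have changed how much nucleotide survives purification. A motor fragment can apparently keep enough to unwind DNA even when its identically treated parent does not. Few proteins have been examined for this, but yours is easy to test before you propose a new mechanism.

Compare the two stocks' A260/A280, using their dialysis buffers as blanks. Expect roughly 0.6 for protein alone. A fragment approaching 1 probably carries nucleotide or nucleic acid.

Next, keep dialyzing part of the fragment, with buffer changes, until it plateaus around 0.6. A stubbornly high value calls for a nucleic acid test. Verify the protein by SDS-PAGE, then run matched concentrations of old and new material with and without ATP. This is the deciding experiment: activity that vanishes and is rescued by ATP supports carryover, while failure to rescue suggests damage.

Follow up with the fragment's Walker A lysine-to-alanine mutant, and view the DNA products on a gel. Pursue nuclease contamination or passive melting if the mutant or the depleted fragment remains active without ATP. Meanwhile, say only "without added ATP."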